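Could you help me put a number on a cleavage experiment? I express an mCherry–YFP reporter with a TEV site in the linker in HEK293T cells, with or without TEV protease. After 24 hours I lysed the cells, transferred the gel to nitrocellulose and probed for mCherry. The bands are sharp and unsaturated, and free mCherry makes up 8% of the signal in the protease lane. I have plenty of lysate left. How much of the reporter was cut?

It could be 8%, or it could be half. An anti-mCherry blot can register the free protein far more weakly than the fusion, making the estimate several times too low even with sharp, unsaturated bands. Here is my plan.

First, blot the same lysates with anti-GFP, which recognizes YFP. For each antibody, calculate P/(P + U) from the product signal P and uncleaved signal U. Disagreement exposes bias, although similarly sized fragments could agree because both are lost.

Next, digest some protease-free lysate to completion with purified TEV. Run it beside an equal amount of undigested lysate, on the same membrane as your samples. Calculate k = P(fully cleaved)/U(uncleaved), then the cleaved fraction f = P/(P + kU). If k were 0.1, your 8% would become 47%. Evidence for this bias is limited, so measure your own k.

Finally, confirm the answer without a transfer by measuring FRET loss, scaled between those two controls.

Until then, write that free mCherry accounts for 8% of the signal and that cleavage may be much higher.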